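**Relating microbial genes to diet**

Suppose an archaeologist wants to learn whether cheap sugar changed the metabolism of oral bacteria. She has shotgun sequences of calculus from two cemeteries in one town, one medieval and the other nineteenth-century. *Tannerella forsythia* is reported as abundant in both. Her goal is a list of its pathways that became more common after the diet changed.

Most analysts would first map both groups to *T. forsythia* and test gene coverage for pathway enrichment. However, archaeological calculus often carries its sister, *Candidatus* Tannerella abscondita, which maps well while lacking several hundred of its genes, including prtH and forsylisin. If that species is commoner in the earlier cemetery, the test reports gains in virulence and other functions although neither organism changed.

Species must therefore be resolved before genes are counted. Each sample is assembled and binned alone, and genomes at least half complete and under 10% contaminated are retained. These are clustered at 95% average nucleotide identity with a genus-wide collection of isolates and ancient and modern metagenomic genomes. Marker gene trees confirm the boundaries.

The analyst then annotates all genomes identically, builds a pangenome, and compares cemeteries within each species. Absences require confirmation by mapping, because repeats assemble poorly, and AT-rich genes may escape both methods. Only differences that persist within a species are candidates for dietary adaptation. Those that disappear reflect which species each cemetery yielded.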